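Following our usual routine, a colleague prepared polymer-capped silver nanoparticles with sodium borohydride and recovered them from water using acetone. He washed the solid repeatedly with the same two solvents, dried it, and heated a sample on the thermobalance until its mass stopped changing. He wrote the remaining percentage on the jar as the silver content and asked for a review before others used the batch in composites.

Measure silver itself before anyone doses from this jar. Digest a known mass in nitric acid and determine silver by thiocyanate titration or atomic absorption. Label the jar with silver mass divided by sample mass, and have users divide their target silver mass by that fraction.

The present label gives only a maximum. Borohydride leaves sodium borate behind, and the acetone in each wash can return the dissolved salt to the solid. On the thermobalance, borate gives up its water and then holds a steady mass alongside the metal. Neither diligent washing nor a level trace therefore demonstrates purity. Doses could be low by roughly a sixth, although there is little evidence on how typical that is.

Compare the assay with the residue, and follow up any shortfall with boron and sodium analysis. Salt can be removed by ultrafiltration or centrifugation in water alone, after which the batch needs a fresh assay. Composites coagulated in water may shed the borate, whereas those simply dried should be expected to keep it.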